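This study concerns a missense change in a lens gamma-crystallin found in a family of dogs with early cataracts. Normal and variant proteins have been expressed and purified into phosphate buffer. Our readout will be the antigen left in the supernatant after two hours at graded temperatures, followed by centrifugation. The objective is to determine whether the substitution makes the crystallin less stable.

Each crystallin will be heated at equal concentration in buffer alone and in 30% Ficoll, in triplicate. The lens is extremely crowded, which encourages aggregation, so testing only dilute solutions could wrongly clear the variant. Midpoints (T50) will be fitted after normalisation to unheated controls in the same medium. With ΔT50 defined as variant minus normal, our primary outcome is ΔT50(Ficoll) − ΔT50(buffer). We will report all three values with confidence intervals. A negative outcome indicates a weakness that buffer understates. Too little is known to predict its size.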